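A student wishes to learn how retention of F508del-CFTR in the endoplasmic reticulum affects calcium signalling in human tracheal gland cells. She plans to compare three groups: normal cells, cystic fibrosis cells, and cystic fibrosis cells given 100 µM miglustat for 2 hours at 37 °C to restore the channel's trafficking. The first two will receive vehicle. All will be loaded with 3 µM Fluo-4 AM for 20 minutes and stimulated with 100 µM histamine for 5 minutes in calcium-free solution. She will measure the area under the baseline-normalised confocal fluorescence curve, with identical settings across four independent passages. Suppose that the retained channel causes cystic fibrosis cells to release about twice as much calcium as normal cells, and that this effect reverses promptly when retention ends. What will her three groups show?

Miglustat is given only to the cystic fibrosis cells, so a direct effect on calcium handling would be counted as part of the rescue. To change the expected pattern, though, it would have to alter store content or histamine signalling substantially within two hours.

Its known actions make that unlikely. Miglustat is an iminosugar that inhibits endoplasmic reticulum glucosidases, which reduces capture of newly made F508del-CFTR by calnexin and lets the channel move on. It also inhibits glucosylceramide synthase, but depleting existing glycosphingolipids takes many hours to days. Two hours of altered glycan trimming should likewise leave most existing histamine receptors, IP3 receptors and calcium pumps in place. There is little reason to expect a direct effect approaching the twofold difference being measured.

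All three groups should show a transient rise in Fluo-4 fluorescence that decays towards baseline. Because the bath is calcium-free, this reflects release from internal stores. Taking the area under the curve in normal cells as 1, vehicle-treated cystic fibrosis cells should give roughly 2, provided the dye stays within its responsive range. Miglustat-treated cystic fibrosis cells should fall back to about 1, or slightly above if some channel remains retained.

She should therefore see exaggerated calcium release in the cystic fibrosis cells and a return to near-normal release once trafficking is restored.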